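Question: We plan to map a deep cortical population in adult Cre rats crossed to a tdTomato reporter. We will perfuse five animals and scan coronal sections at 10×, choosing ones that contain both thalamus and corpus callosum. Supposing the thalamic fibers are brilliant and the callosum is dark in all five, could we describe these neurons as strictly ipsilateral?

Best answer: Most people would ask about failed recombination, but brilliant fibers in the same sections would dispose of that.

My concern is that a single test strength is delivering a yes-or-no verdict. Whatever falls short of its threshold scores as nothing. In worms, a mutation that partly rescues a heat-sensitive lethal defect can seem inactive at the screening temperature yet work at a slightly cooler one, possibly because its modest help only then suffices for survival.

Your reporter could similarly pass a thick bundle and fail scattered crossing fibers, making a bilateral population look one-sided. This happens with Ai14 in mouse layer 6b, probably through weak labeling. In your rats it is a suspicion to test.

Bright thalamic fibers cannot establish that callosal ones would be seen. Put a strongly expressing Cre-dependent GFP virus into one hemisphere, include large injections, and allow three to four weeks. Confirm that green cell bodies are also red and confined to that side. Then examine the mirror-image cortex as well as the callosum before writing "ipsilateral."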